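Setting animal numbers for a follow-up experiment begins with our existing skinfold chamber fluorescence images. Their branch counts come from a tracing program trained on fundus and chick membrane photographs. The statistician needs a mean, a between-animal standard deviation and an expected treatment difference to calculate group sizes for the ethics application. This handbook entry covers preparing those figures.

1. **Hand-count junctions around each group's widest vessels first.** The program can trace these vessels as meshes, distorting all three figures.
2. **Magnify their overlays.** Require one centerline per vessel and one marker per fork, because correct length and good appearance can conceal roughly tenfold overcounting.
3. **Calculate automated/manual for matching regions by group.** Tenfold is a thinly supported warning and cannot correct your data.
4. **Recount manually before calculating group sizes if false junctions are frequent or unequal.** Otherwise, you may size the experiment around vessel width.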